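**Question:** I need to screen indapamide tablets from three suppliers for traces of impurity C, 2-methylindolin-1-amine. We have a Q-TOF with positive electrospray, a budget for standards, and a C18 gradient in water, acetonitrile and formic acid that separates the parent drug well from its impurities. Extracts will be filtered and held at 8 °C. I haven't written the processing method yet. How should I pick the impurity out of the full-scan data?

**Best answer:** Most people would worry about the drug swamping the impurity, but your gradient already separates them. The less obvious difficulty is that a reactive molecule must pass through conditions that can do more than one thing to it. Whatever drives the wanted change can reach other susceptible groups, leaving less of the predicted form and more of its relatives. Crystallographers meet this when they use an enzyme to put a phosphate on a chosen protein site. A nearby linker can end up bound in that site's place, probably because it received a phosphate too.

Here the wanted change is protonation, and the extra one is oxidation, whether in the spray or earlier in solution. A search based only on the protonated formula could make a contaminated batch look clean.

This particular amine can show up mostly two hydrogens light, as [M+H−2H]⁺. Start with m/z 147.0917 as your primary trace and 149.1073 as support, extracting each at ±0.003 Da. Evidence across instruments is lacking, so inject fresh standard at low collision energy, and keep whichever ion gives the best reproducible signal-to-noise ratio in spiked tablet extract. Buy 2-methylindol-1-amine too, if you can. When protonated, this degradant has exactly the formula of your primary ion, so assign the peaks by retention time.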